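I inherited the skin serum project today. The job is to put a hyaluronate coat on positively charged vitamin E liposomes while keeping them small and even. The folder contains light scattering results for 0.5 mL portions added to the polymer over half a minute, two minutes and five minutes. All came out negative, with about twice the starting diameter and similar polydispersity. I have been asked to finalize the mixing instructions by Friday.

First I need to shoot a whole portion into briskly stirred excess hyaluronate at once. Nothing in the folder comes close to that. Even over half a minute, the earliest vesicles could go negative and grab the positive ones behind them, so those matching results may just be three equally clumped preparations. Getting everything in together should shorten that opportunity.

I'll measure the uncoated stock, then make replicates by quick shot, at 250 µL/s (500 µL takes two seconds) and over five minutes, stirring at about 1000 rpm. I'll pick whatever repeatedly adds least to size and polydispersity. The negative charge only tells me that polymer stuck, and I want electron micrographs to look for clusters.

I'm borrowing this idea from one Eudragit formulation, with an unproven mechanism, so I can't promise an improvement. Still, I won't write "any speed" unless the shot also makes no difference.

If clumps survive, I'll stir harder or dilute the vesicles. Then I'll separately halve and double the hyaluronate, because skimping invites aggregation but adding more could enlarge the particles too.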